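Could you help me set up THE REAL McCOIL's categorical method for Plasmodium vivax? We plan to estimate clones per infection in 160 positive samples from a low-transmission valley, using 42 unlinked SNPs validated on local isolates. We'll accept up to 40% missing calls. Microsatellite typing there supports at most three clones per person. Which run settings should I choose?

People usually worry that a SNP panel won't transfer between populations, but yours is validated locally. I'd think harder about the range the model may search. When a fit allows values far beyond anything plausible, thinly measured samples can end up there, although their data seem to forbid it.

Here that range is set by maxCOI. In simulated low-transmission malaria data, a generous cap can give very high estimates to single-clone samples with no heterozygous calls, especially those with many missing or minor-allele calls. Poorly fitted allele frequencies may contribute. For vivax this is a suspicion, but it would exaggerate your mean.

Set maxCOI to 3 and keep the starting value, M0, within it. Then rerun at 6 and 20, varying M0, and compare individual samples. Any homozygous sample that jumps is an artifact, and would confirm the problem in your data. Adopt a higher cap only if samples reaching 3 have enough heterozygosity to support more clones.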